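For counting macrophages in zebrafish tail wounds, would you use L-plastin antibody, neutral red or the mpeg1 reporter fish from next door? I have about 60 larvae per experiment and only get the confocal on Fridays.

I'd use the mpeg1 fish, fix at your chosen time point and image on Friday. That gives you a macrophage marker with little staining work and frees the experiment from the confocal booking.

Wound at 3 days post fertilisation and collect at about 6 and 24 hours after injury, with uncut controls. Fix in 4% methanol-free formaldehyde for 2 hours at room temperature or overnight at 4 °C, then store in PBS, cold and dark, for up to a week. Avoid methanol, which quenches the reporter. Test a few larvae first, and add anti-GFP or anti-mCherry if they are dim.

Mount the tails flat, take 10x or 20x stacks at about 3 µm steps, and count blind within a fixed distance of the cut, such as 200 µm. Allow around three hours for 60.

The alternatives suit different situations:

- L-plastin is useful if you must work in your own mutant line, but it also labels neutrophils, so add an Mpx costain and count the Mpx-negative cells.
- Neutral red gives a cheap live brightfield check, but it depends on lysosomal uptake and can miss wound macrophages.

Ask next door for a cross and presort fluorescent larvae. The fin is thin enough that a widefield fluorescence microscope may spare you the confocal altogether.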